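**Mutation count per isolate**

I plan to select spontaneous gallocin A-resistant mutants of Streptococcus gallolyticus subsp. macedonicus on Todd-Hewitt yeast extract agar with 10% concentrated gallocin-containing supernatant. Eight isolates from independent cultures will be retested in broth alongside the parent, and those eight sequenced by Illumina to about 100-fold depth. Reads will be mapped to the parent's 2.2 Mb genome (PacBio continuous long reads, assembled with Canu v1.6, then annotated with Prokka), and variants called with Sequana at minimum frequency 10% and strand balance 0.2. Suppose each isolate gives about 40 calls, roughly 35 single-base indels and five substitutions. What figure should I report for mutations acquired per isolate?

The excess of single-base indels points to errors in the reference. Canu assemblies of PacBio continuous long reads retain such errors, especially in homopolymers, and your workflow includes no polishing. Accurate Illumina reads will disagree at those positions in every isolate. A spontaneous mutant should carry only about one to a few real changes, so do not report 40, or assume that all five substitutions are real.

Sequence the parent by Illumina, polish the reference and call variants again. Meanwhile, set aside calls shared by all eight independent isolates. Report each isolate's remaining well-supported, near-fixed differences from the parent, including indels, since a real frameshift could cause resistance.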